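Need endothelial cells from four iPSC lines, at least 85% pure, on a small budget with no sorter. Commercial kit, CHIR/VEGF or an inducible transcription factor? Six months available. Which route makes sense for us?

I'd use CHIR/VEGF followed by magnetic bead enrichment. It's cheap, needs no engineering, and the beads even out differences between lines.

1. Seed single cells on Matrigel or Geltrex at about 20,000 to 40,000 per cm² with 10 µM Y-27632.
2. The next day, start three days of 6 to 8 µM CHIR and 25 ng/mL BMP4 in N2B27.
3. Switch to StemPro-34 with 200 ng/mL VEGF-A and 2 µM forskolin for two days, feeding daily.
4. Select with CD144 beads. Expect roughly 20 to 70% endothelial cells beforehand and usually over 90% afterward, using a second column if needed.
5. Expand on fibronectin in EGM-2 with 10 µM SB431542, confirm CD31 and VE-cadherin by flow or immunostaining, and freeze early.

Spend the first two months testing three CHIR doses and two densities per line, since the optima differ. That leaves time for three independent batches each. Use the cells within about four passages, and repeat the selection if stromal cells creep in.

A kit is better if hands-on time is tight or you need few cells, though it costs more and may still need beads. Inducible ETV2, or SOX17 with FGF2, is fast and often gives high purity, but making and validating four lines could take two to three months, so I'd reserve it for a stubborn line or years of routine production. If you go with SOX17, growing the cells in E8 rather than mTeSR for about three passages beforehand may raise purity enough to skip the beads. That may not hold for every line, so compare both media.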